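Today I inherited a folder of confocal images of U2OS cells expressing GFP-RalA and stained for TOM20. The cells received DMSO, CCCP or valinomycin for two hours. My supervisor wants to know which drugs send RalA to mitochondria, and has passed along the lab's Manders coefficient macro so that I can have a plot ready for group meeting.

I need to see where RalA sits first. Ral tends to encircle mitochondria after valinomycin but form neighboring dots after CCCP, so Manders could overlook the CCCP response. Dividing by a background annulus could even suggest depletion, since those dots would land in it.

I'll trace both channels across mitochondria for each treatment. If any show displaced peaks, I'll segment the dots in every group, record their distances to the closest TOM20 edge, and compare against positions shuffled within the same area, allowing for perinuclear crowding. Extra closeness over DMSO would support recruitment, though not contact.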